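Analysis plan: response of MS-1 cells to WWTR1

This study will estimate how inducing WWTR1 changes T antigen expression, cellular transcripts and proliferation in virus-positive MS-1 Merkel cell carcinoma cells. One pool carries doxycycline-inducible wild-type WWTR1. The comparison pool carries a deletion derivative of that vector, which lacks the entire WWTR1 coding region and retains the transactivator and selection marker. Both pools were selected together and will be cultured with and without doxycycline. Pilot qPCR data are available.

Choice of baseline. A disabled construct makes a poor reference when it still produces a protein with other activities. WWTR1 F52A, which cannot bind TEAD, can raise T antigen and thereby inflate the apparent repression by wild-type. Our deletion derivative encodes no part of WWTR1, so that problem cannot arise. It is an empty vector control, and we will use the ordinary direct comparison.

1. Replication. We will use the pilot variance to choose enough independent inductions to detect a halving of T antigen RNA. Technical wells will be averaged within each induction.

2. Sampling. RNA will be collected on day 3, ahead of any expected loss of viability. Protein, viability and EdU incorporation will be measured on day 6. All cultures will be dissociated enzymatically so that clumping does not distort counts.

3. Induction check. WWTR1 protein and CCN1 RNA should increase only in the treated wild-type pool.

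4. Primary estimate. After normalizing to reference genes, we will calculate L = log2(treated/untreated) for each pool in each replicate. The effect is L(WWTR1) − L(deletion). We will report its mean, its 95 percent confidence interval and a two-sided test against zero. The subtraction accounts for doxycycline and the transactivator.

5. Secondary outcomes. Large T protein, viability and the EdU-positive fraction will be analyzed with the same contrast. Any disagreement between RNA and protein will be reported.

6. Transcriptome. Genes will be called responsive when their induction responses differ between pools by at least twofold, with adjusted P ≤ 0.05. All such genes will be retained.

7. Interpretation. A negative primary estimate whose interval excludes zero will be read as lowered T antigen expression upon WWTR1 induction, at the size measured. Whether that effect is direct, requires TEAD or causes any change in growth lies outside this study's aims.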